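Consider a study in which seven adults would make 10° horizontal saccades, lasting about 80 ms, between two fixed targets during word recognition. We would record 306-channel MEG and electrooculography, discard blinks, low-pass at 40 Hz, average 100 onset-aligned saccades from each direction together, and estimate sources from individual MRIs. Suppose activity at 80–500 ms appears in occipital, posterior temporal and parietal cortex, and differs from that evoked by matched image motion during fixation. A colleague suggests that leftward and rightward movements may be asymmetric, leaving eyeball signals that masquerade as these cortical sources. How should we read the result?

Unequal leftward and rightward movements could leave some ocular field in our average, but to mislead us it would have to match both the timing and the location of these sources. The eyes stop rotating at about 80 ms, and our filter smears that transient by only a few tens of milliseconds at most. Any remaining offset from eye position is nearly steady and strongest at frontal sensors. With 306 channels and individual anatomy, it would map near the orbits or temporal poles, far from our sources. We therefore read the occipital, posterior temporal and parietal activity as cortical, and as responding differently after saccades than after matched image motion.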